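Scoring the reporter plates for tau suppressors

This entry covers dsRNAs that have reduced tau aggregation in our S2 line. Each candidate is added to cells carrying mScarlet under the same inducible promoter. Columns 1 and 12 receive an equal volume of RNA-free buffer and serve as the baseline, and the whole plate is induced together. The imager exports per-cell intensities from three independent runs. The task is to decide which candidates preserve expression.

Normalize directly to the buffer columns and apply the ordinary cutoff. A baseline needs separate checks for off-target silencing when it contains a control dsRNA, which could dim the reporter and make equally dim candidates appear normal. These columns contain no RNA, so that error cannot enter the calculation.

1. Divide each candidate's median cell intensity by the average of the buffer-well medians on its plate. This accounts for differences in induction between plates, and intensity captures partial losses that counts of positive cells can miss.
2. Calculate a mean ratio and confidence interval across the three runs, because wells from a single run understate the variation.
3. Set the allowed loss below the drop that alters tau aggregation in an inducer titration. This ties the threshold to what could explain the phenotype.
4. Keep candidates whose intervals stay within that allowance, and rank them by expression change. No rescaling is needed, since a ratio of one already represents mock-treated cells.
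5. Repeat the knockdown with a non-overlapping dsRNA, because the candidates can still have unintended targets of their own.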